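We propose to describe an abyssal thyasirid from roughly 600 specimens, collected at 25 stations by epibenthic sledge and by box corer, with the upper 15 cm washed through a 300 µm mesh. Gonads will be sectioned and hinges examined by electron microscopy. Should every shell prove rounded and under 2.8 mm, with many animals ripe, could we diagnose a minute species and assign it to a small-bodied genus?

Most reviewers will ask whether these are simply immature animals, but your gonad sections will answer that. My concern is that several apparently separate supports rest on one selection of material. When evidence has a common weakness, adding more raises confidence without exposing the error. Protein researchers meet this when antibodies from different suppliers all mark the same wrong band on a blot, probably because they recognise overlapping regions.

Here, size, outline and ripeness would all be read from animals caught near the surface or in small areas. Larger individuals could escape at all 25 stations, perhaps through deeper burial, scarcity or clumping. Since thyasirids can keep growing and become more angular after maturity, you could understate the size and choose the wrong genus.

The result would therefore show breeding at small size, leaving final size and form open. Please add material from deep-digging, sediment-rich trawls, and sieve deeper core layers separately. Link any large shells to yours by larval shell or DNA. Plot proportions against length, and don't treat the outline as final if it is still changing in the largest shells. If deep, bulky samples are unavailable, report ripe size separately and write: "Shell to 2.8 mm in the material examined. Larger individuals may have escaped the gear, so full-grown size and form remain unconfirmed."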